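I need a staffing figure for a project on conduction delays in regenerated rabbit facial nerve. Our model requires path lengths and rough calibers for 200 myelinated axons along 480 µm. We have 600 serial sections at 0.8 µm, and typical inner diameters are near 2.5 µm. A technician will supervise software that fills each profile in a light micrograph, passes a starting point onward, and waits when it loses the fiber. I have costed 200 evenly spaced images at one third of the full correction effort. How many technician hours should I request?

Base the request on tracing all 600 sections, and remove the two-thirds discount. Using 200 images saves microscope time but is likely to increase the technician's corrections.

A 2.5 µm interior is a small target for a transferred seed. Ordinary meandering, changing outlines and imperfect alignment make misses so much more frequent across longer gaps that they outweigh the reduction in images. Comparing an assumed tilt's displacement with the axon radius won't reveal this, since it leaves out those irregularities.

Build the figure this way.

1. Measure inner areas on one section and calculate d = 2√(area/π). Many values below 4 µm support full sampling.
2. Image a short consecutive stretch at about 0.25 µm per pixel, giving ten pixels across a typical axon. Align it and retain grayscale, since thresholding can create leaks through myelin.
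3. Have the technician trace identical axons at 0.8, 1.6 and 2.4 µm spacing. Match the nerve's real size mix, and compare total stops over the same distance.
4. Calculate each spacing's rate as stops ÷ (axons × images). Your full-series budget is 200 × 600 × the 0.8 µm rate. If you only have a full-sampling estimate, multiply that total by about 1.35 for alternate sections or 1.45 for every third. These factors have little evidence behind them, so prefer your pilot's values.
5. Time the pilot corrections, because stop counts alone don't give hours. Multiply projected stops by the average handling time, then add imaging, alignment and hand-drawn circles for interiors that won't fill.
6. Allow time after propagation to check for path jumps, traces in pale gaps between sheaths, and abrupt percentage changes in area relative to each axon's mean. Thin axons will fluctuate more.

Keep that last item funded, because a trace that silently switches fibers gives your delay model the wrong length and caliber.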